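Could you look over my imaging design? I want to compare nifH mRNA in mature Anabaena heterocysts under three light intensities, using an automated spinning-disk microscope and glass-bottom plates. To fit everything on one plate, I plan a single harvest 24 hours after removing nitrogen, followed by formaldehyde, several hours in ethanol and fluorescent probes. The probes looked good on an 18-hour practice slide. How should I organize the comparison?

Add a 48-hour harvest, and first pilot 18, 24, 36 and 48 hours at every light level. Your single endpoint could leave all groups blank. Heterocysts can stop labeling at about a day, probably because their new envelopes resist permeabilization, yet label again when older.

That schedule is known from only one strain and protocol, and lighting may shift it. Check entry with a ribosomal RNA probe, and verify negatives by RT-qPCR. Late bright cells need not be young, so classify them by envelope and pigment, then compare labeled fractions among mature cells at times when probes enter.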